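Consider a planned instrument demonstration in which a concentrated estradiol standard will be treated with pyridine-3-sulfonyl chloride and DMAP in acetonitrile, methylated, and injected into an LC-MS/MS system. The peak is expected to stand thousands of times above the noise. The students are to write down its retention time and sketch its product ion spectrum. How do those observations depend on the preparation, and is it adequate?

Write the peak area as A = k × f × n, where n is the amount of estradiol, k is the response with carbonate, and f is the fraction retained with another base. We assume a linear response and constant noise, so the quantification limit scales as 1/f.

With DMAP, f is about two thirds for dansyl chloride and below one half for pyridine-3-sulfonyl chloride. With quinuclidine in acetonitrile it is near one, which makes quinuclidine the choice for salt-free trace sulfonylation. (With the aryl fluoride MPDNP-F, DMAP is slightly the better base.)

Now consider what the students will record. A fragment carrying a share p of the signal has intensity proportional to p × k × f × n. Dividing one fragment's intensity by another's cancels f, leaving the spectral pattern unchanged. Retention time depends on the derivative and the chromatography, and the base changes neither.

The only remaining requirement is a clear peak, which this concentrated standard supplies easily. Keep DMAP and run the demonstration as planned.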